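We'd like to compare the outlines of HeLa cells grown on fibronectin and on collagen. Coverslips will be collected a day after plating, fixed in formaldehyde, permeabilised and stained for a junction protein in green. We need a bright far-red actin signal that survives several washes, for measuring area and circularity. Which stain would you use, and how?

You will be reading shape from a reagent that binds the structure responsible for it, and measuring tools can change their targets. Recording pipettes, for example, may silence the synapses they are meant to detect by leaking nucleotides. Likewise, SiR-actin can give living HeLa cells blebs and aggregates, with blebs appearing within an hour if verapamil is added, so live work is better done with SiR-XActin.

That damage requires a cell that can still remodel its cortex and push out its membrane. Yours will be fixed before they meet any stain, so their outlines are already set. Use ordinary SiR-actin at 500 nM after permeabilisation, then wash and image as usual. It suits fixed cells, stays bound through washing and is nearly twice as bright as SiR-XActin at that concentration.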